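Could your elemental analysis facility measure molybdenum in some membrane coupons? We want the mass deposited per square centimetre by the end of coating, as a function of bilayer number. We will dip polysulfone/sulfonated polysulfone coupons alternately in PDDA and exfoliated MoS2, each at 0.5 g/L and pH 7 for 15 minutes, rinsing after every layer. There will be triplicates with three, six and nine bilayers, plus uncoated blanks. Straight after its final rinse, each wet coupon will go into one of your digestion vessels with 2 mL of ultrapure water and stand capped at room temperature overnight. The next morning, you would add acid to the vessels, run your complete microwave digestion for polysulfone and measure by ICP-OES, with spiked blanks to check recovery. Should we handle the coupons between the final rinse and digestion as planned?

A night in water could certainly change the coating. Loosely held flakes may detach, and exfoliated MoS2 slowly oxidises in aerated water to give soluble molybdenum species. By morning, the coupon itself might carry less molybdenum than it did after its final rinse.

That molybdenum would still be in the vessel, though. We add acid to the same 2 mL of water and digest everything together, so flakes, dissolved molybdate and intact coating all contribute to the measurement. Molybdenum forms nothing volatile under those storage conditions, and material settling on the walls is exposed to the digestion acid. Since you want the amount present at the end of coating, its redistribution overnight does not affect your answer. It would matter if we lifted the coupon out or poured off the water, but your plan involves neither.

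Could the wet coupon bring in molybdenum that was never deposited? The adhering liquid is final rinse water, so it should carry very little compared with the coating bath, and every coupon is treated alike. Drying would leave that trace on the coupon anyway, while blotting could remove real coating. Your uncoated blanks will show any background from the polymer, water and vessels.

The water dilutes our acid somewhat, but 2 mL is a modest volume that we can allow for in a microwave digestion. Spiked blanks test the recovery of dissolved molybdenum rather than the breakdown of flakes. However, hot oxidising conditions that completely digest polysulfone should readily dissolve thin MoS2, so I see little risk there. ICP-OES then measures the element whatever its earlier oxidation state, and your triplicates will show how much deposition varies at each bilayer number.

Yes, handle the coupons as planned. I am confident that the overnight stand will not appreciably bias the result. Just label the vessels to say that the water is part of the sample, and we will report total molybdenum divided by the coupon area you supply.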